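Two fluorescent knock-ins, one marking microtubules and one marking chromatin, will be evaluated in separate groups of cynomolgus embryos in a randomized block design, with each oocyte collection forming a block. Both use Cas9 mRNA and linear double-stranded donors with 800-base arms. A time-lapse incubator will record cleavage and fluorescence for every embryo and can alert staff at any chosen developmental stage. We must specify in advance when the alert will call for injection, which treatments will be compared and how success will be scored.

All embryos will be injected as zygotes, and the randomized treatment will be transient POLQ knockdown. Monitoring will begin about six hours after sperm injection, and the appearance of two pronuclei will trigger a 1–3 pl injection. Precisely timed cleavage alerts are unlikely to help. Unlike mouse embryos, cynomolgus embryos tend to give far fewer knock-ins at two cells, and fewer again at four, although genome activation is then closer.

Every mixture will hold Cas9 mRNA, CasRx mRNA and donor at 100 ng/µl each, plus sgRNA at 50 ng/µl. Embryos will be allocated to four POLQ guides, intended to curb microhomology-mediated end joining, or four control guides, all at 50 ng/µl each.

The endpoint will be fluorescent blastocysts divided by injected embryos, with arrested embryos counted as failures. Treatment differences will be calculated for each locus within at least three blocks. Quantitative RT-PCR will establish knockdown, and sequencing of both junctions will establish integration.

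Because the stage ranking may not hold at every locus, an amendment to later injection is permitted, but only after it exceeds a concurrent zygote arm.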